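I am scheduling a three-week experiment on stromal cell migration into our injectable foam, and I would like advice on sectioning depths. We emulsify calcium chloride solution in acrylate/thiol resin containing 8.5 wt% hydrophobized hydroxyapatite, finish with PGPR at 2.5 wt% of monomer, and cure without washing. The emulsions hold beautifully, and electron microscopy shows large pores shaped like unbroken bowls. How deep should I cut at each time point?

Hold off on choosing depths, because unbroken bowls suggest that cells have no way in. A little PGPR added after all the water can leave pores sealed, probably because particles already cover the droplets. Moving it to the start risks losing the emulsion altogether.

Remake the foam with the same amounts in a different order. Disperse the particles and initiator in the resin, reserving thiol equal in mass to the PGPR, and dilute the PGPR in that thiol. Split the salt solution into thirds. Shake in the first two separately, using 25-second bursts. **Add the diluted PGPR now, ahead of the last third**, then shake that third in and cure. Work by hand or on a slow reciprocating mixer, since a centrifugal one may not form the emulsion.

This does not succeed in every lab, so image it beside equal-dose batches given PGPR first and last. Once you see windows, check viability on unwashed foam. Cell infiltration has not been demonstrated for this method, so section a pilot sample through its full thickness and choose your depths from that.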